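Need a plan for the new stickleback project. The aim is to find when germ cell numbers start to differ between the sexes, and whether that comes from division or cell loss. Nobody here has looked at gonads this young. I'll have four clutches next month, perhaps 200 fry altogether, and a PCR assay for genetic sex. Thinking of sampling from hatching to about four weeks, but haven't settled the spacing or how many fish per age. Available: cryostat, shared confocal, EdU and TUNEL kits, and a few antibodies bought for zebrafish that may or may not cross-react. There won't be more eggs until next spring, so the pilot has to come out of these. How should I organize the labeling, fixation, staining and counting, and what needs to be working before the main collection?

I'd bank fixed fish on schedule and prioritize total germ cell counts.

1. Before hatching, test the sex PCR, Vasa and phospho-histone H3 (pHH3) antibodies and TUNEL on adult tissue, including a DNase control.
2. Spend 30 early hatchlings on sectioning and EdU, starting at 200 µM for four hours. Have gut labeling and tail PCR working before collecting, staggering fertilizations if possible. Check germ cell EdU against pHH3 too, since immersion sometimes labels soma but misses dividing germ cells in larval zebrafish. Stickleback may differ, but if only pHH3 marks them, use that.
3. Take 24 fish, balanced across clutches, at 0, 3, 6, 10, 14, 21 and 28 days, since divergence may come early.
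4. Pulse, euthanize, measure and tail-clip each. Fix overnight in cold 4% paraformaldehyde, cryoprotect and freeze.
5. Count blind through serial sections, alternating slides for proliferation and TUNEL. If Vasa fails, use nuclear morphology.

Dying cells clear quickly, so scarce TUNEL won't exclude loss.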